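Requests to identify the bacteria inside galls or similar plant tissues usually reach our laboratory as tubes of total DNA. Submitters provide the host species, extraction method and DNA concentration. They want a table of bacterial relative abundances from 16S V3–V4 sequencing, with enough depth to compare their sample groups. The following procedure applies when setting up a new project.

1. End the reverse primer on a conserved bacterial base that differs in the host's chloroplast, since universal primers waste most reads on plastids.
2. Always protect the final linkage with phosphorothioate or amplify with non-proofreading Taq. Otherwise, expect proofreading to erase the mismatch and chloroplast to return.
3. Test representative extracts with original and redesigned primers, as findings elsewhere disagree.
4. Promise no depth until that test shows suppression. Then tentatively allow 30–90% bacterial reads for grapevine galls, the remainder being chiefly mitochondrial. Other tissues may fall below this.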